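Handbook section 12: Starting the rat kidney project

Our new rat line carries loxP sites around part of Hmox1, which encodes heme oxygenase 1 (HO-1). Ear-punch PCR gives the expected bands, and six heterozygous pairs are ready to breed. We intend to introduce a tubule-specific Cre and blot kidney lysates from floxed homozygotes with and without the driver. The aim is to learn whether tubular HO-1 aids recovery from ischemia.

Complete these steps before introducing Cre. Most floxed alleles work, but an insertion that silences the gene leaves both groups deficient while genotyping looks correct. Mouse Atf4 allele MGI:4360510 reportedly acts as a null without Cre because its cassette disrupts the first splice donor, although that evidence is from one colony.

1. Sequence both insertions and align them with wild-type Hmox1, because band sizes cannot reveal damaged splice sites. Check doubtful splicing by RT-PCR.
2. Intercross the heterozygotes to obtain true wild-type littermates. Test for 25% homozygotes at weaning and watch their health, since losses suggest deficiency.
3. Treat tubular cells from wild types and Cre-negative homozygotes with hemin, then blot HO-1. This comparison matters most, and low resting expression would obscure it. Verify stimulation with an HO-1-independent marker.
4. Subtract background, normalize to loading, and divide the induced homozygote signal by the induced wild-type signal to estimate retained expression.
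5. Judge the ratio against wild-type variation. Near one, with healthy rats, proceed and confirm protein loss after Cre. Intermediate values require wild-type controls throughout. Near zero, change alleles, because Cre has no function left to remove.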